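Can you test the right molecule and still get a blank? A nanobody that recognises histones H2A and H2B as a pair gives a band on a blot of cell extract, probably because they reunite there. Load each purified histone separately, and both lanes are empty.

Or consider a peptide displayed to T cells. Cut close to its binding core and stimulation can drop, although the core is untouched. The outlying residues possibly help it to stay in the protein that displays it. Both interactions draw on more than the obvious piece.

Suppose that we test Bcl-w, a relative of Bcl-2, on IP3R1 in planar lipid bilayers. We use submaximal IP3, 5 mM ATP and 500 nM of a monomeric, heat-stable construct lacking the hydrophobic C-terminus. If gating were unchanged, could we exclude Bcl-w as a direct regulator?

Again we have isolated a piece, and may have lost whatever positions it. The tail corresponds to the second histone or the outlying residues, though the mechanisms may differ, so we risk excluding a true regulator.

Relatives can't decide this for us. Purified Bcl-2 inhibits IP3R1 without its anchor, but Bcl-xL does not, despite being folded and more stable when truncated. Bcl-w could go either way. Start with full-length protein, and confirm by mass that production hasn't shortened it. Establish its activity independently, using Bax-driven liposome leakage. Then put both forms on the bilayers at 0.1, 0.3 and 1 µM, and see whether restoring the tail reveals an effect.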